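Whenever you name everything that survives a treatment after one component, you risk overstating that component. Biochemists wash tissue with mild detergent and call the pellet aggregated protein. But for a protein that binds the cell's actin skeleton, most of that signal probably comes from normal molecules still attached. It can even fall while true aggregates become more common. Survival alone identifies nothing.

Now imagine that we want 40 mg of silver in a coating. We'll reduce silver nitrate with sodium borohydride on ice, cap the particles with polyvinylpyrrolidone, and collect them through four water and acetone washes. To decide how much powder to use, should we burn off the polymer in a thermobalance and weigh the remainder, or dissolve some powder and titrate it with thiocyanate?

The first option defines silver as whatever survives, so any other survivor gets counted too. The furnace is our detergent, the residue is our pellet, and the unwanted survivor is sodium borate from spent borohydride. We would overrate the powder and put too little silver in the coating. The biochemists can turn to harsher washes, but a longer burn won't rescue us.

You need to know two things about this salt: acetone can bring it down with the particles, wash after wash, and heating merely dehydrates it. A perfectly level residue is therefore just a ceiling on silver content. So choose the titration. Dissolve a weighed portion in nitric acid, boil off the nitrogen oxides, cool and titrate. Then divide 40 mg by the silver fraction you find, and weigh out that much.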